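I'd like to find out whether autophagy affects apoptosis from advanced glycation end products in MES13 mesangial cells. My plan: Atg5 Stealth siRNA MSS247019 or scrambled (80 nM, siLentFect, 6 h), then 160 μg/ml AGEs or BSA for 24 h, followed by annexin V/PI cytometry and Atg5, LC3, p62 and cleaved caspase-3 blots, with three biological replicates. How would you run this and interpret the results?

I'll follow a dying cell first. It rounds up and detaches, so aspirating the medium would remove it from both the cytometry and the caspase blot, most of all in the worst-affected group. I'd pool medium, rinse and gently detached cells for both assays, then stain promptly in calcium-containing buffer after washing out any EDTA.

Next, LC3-II is both made and destroyed by autophagy, so a stronger band could mean induction or blocked clearance. Parallel wells given bafilomycin for the last two hours would separate these.

Could the siRNA also reach other transcripts? At 80 nM it could, and scrambled RNA doesn't share its seed. The knockdown-plus-BSA arm reveals general toxicity, so an off-target effect would have to alter AGE sensitivity itself. That is a narrower possibility, worth checking with a second sequence if an effect appears.

I'd run your four groups, adding AGEs roughly 24–48 hours after transfection, once the Atg12–Atg5 conjugate (about 55 kDa) and LC3 flux have fallen. I'd then compare the AGE-minus-BSA increase in total annexin-positive cells between siRNAs. A larger increase after knockdown, with more cleaved caspase-3, is my expectation and would indicate protective autophagy. A smaller increase suggests autophagy promotes death, while no difference suggests little role at that degree of inhibition.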